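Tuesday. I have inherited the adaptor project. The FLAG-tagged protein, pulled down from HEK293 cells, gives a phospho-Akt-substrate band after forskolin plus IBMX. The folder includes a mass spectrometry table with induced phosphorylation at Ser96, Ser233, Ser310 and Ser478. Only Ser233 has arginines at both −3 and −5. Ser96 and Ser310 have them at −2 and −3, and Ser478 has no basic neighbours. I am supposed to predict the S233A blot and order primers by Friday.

It is tempting to write "band gone", but that assumes the antibody insists on the −5 arginine. It can recognize PKA-type sites too, which puts Ser96 and Ser310 in play. My prediction is that S233A keeps an inducible band, possibly weaker. I cannot get a percentage from motif quality.

So I need primers for three singles, the doubles and the triple. Ser478 is a lower priority. I should also check which stretches the mass spectrometry missed, in case the triple still responds.

Every construct gets vehicle and stimulated lanes beside wild type. I will divide phospho-signal by FLAG, subtract vehicle, and divide that increase by wild type's increase.

If only the triple reaches background, I will check that it still binds its partner. Even then I will have implicated a group, and I would have to restore each serine to see whether it is detected. Endogenous confirmation needs site-specific antibodies validated on the mutants.

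I also should not label this Akt phosphorylation. That needs its own test with insulin, PKA and Akt inhibitors, and known substrates as controls.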